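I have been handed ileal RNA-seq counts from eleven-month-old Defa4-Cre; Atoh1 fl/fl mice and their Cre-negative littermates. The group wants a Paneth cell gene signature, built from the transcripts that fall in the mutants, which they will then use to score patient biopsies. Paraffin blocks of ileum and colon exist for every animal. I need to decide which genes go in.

First I need to know which cells these mice lack. This cross models Paneth loss when young, but by eleven months I expect small intestinal goblet and enteroendocrine cells to be depleted too, with the colon spared. My signature would then score secretory cells generally. The evidence is thin, so I will stain the blocks for lysozyme, MUC2 and chromogranin A and count against littermates, using colon as the positive control for the latter two. If several lineages are gone, I will build the Paneth signature from young mutants validated the same way.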